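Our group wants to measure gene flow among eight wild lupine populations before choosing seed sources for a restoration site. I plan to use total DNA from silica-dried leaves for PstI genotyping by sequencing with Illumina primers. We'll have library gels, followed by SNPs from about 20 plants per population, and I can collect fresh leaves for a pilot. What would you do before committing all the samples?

Check for a dominant product near 90 bp. In one common bean PstI protocol it comes from mitochondrial DNA, so dimer remedies leave its template behind. Whether lupine behaves similarly is unsettled.

Make libraries from total DNA, nuclear-enriched DNA and water. For enrichment, suspend ground fresh leaf in 800 μl of 100 mM Tris-HCl (pH 8), 50 mM NaCl, 0.5% Triton X-100 and 1% β-mercaptoethanol, spin for 10 minutes at 200 g and extract only the pellet. Amplify all three beside an equal amount of undigested, unligated total DNA, using your current program. View them before size selection.

Suspect organelle DNA if water lacks the band and enrichment weakens it while sparing the smear. A matching unligated band then indicates direct priming. Its absence favors a ligated fragment without excluding mispriming at one end.

For that organelle pattern, combine enrichment, annealing and extension at 72°C with long enough primers, and 200 to 500 bp selection. For other band patterns, investigate dimers, contamination or failed enrichment. If no dominant short band appears, proceed as planned.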